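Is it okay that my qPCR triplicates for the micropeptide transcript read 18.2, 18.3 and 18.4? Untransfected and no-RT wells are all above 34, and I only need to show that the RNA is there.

Yes, those are good triplicates, and they show that the RNA is there. A spread of 0.2 cycles is normal pipetting variation.

Your controls come up more than 15 cycles later, which corresponds to tens of thousands of times less template at good efficiency. The no-RT result is especially useful after transfection, because it shows that leftover plasmid isn't producing your signal. Trace amplification above 34 doesn't change that.

If you used SYBR, glance at the melt curve for a single peak. Then report the mean Cq of 18.3 alongside both controls and move on.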